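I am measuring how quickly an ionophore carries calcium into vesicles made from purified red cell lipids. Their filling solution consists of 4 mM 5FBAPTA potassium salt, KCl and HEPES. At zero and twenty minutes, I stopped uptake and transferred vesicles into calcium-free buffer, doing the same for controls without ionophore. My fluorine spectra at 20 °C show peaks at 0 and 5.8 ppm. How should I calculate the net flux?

Integrating your two peaks is the right approach. It falls short in red cells because some of the calcium complex apparently binds to protein, probably hemoglobin, and becomes too broad to detect at 20 °C. Your vesicles are made of purified lipid and enclose only chelator, salt and buffer. With no protein to form that complex, you can analyze them intact at your present temperature.

1. Confirm that the spectra were fully relaxed. With 90-degree pulses, allow about five times the longest T1 between scans, so that areas are proportional to amounts.
2. Make sure that the signal comes from inside the vesicles. Separate the buffer from one aliquot and check it for leaked chelator, washing again if necessary.
3. Phase each spectrum and correct its baseline in the same way. Integrate the free chelator at 0 ppm to get F and the calcium complex at 5.8 ppm to get B.
4. Calculate the bound fraction as f = B/(F + B).
5. Establish C, the total chelator per liter of internal volume. This is nominally your 4 mM filling concentration, provided that the vesicles have neither leaked nor changed volume. For a result per liter of suspension, measure C by spiking an aliquot with a known amount of the potassium salt.
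6. Multiply f by C to obtain chelated calcium, since each chelator molecule binds one calcium ion. Check that a substantial free peak remains, because a nearly saturated chelator no longer tracks entry.
7. Subtract the zero-time value from the final value and divide by twenty minutes.
8. Repeat the calculation for the controls and subtract their rate to find the ionophore's contribution.

Report that difference as the net calcium flux due to the ionophore, stating which volume you used. It needs no upward correction.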